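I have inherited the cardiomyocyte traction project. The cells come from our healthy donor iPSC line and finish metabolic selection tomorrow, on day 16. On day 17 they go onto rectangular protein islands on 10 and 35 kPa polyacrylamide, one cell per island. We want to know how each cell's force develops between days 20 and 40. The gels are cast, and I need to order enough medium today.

I would normally order glucose medium, but its larger, stronger day 20 cells tend to weaken afterwards and die sooner, especially on stiff gels. I need mine through day 40, so they will stay in selection medium: glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. I will skip glucose recovery, replate with 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours only, and feed every two days. Other labs report mixed results, so I will check survival and force against glucose-fed gels at both stiffnesses throughout.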